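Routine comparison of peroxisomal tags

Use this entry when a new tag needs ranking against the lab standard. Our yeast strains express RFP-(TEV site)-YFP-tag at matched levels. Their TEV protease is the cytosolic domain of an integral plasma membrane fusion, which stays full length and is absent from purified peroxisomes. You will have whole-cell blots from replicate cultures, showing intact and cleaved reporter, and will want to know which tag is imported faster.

1. Note where the protease is. Soluble TEV can probably follow its substrate into peroxisomes and cut there, which hides differences and makes it necessary to image the released RFP. Ours is anchored and excluded from peroxisomes, so blots are suitable.
2. Divide cleaved signal by total reporter signal in each lane. Since cutting stops at import, this estimates k_cut/(k_cut + k_import).
3. Compare tags at the same protease level, choosing one that gives partial cleavage so that differences can show. Select the less cleaved tag, because it escapes the cytosol sooner.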